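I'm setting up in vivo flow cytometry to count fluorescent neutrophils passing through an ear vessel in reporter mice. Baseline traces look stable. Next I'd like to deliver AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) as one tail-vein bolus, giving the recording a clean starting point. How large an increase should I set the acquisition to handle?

Split that bolus: give AMD3100, wait 20 minutes, then give CXCL1 and mark time zero. Simultaneous delivery at these doses can quickly kill even wild-type mice, whereas this spacing has been tolerated. Allow for roughly additive mobilization, about 10 to 14 times the pre-AMD3100 baseline and at most about double either drug's response. Evidence for the danger is limited and varies among labs, so check the staggered schedule in a few mice on your rig. Set humane endpoints first, watch continuously, and stop if they show distress.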